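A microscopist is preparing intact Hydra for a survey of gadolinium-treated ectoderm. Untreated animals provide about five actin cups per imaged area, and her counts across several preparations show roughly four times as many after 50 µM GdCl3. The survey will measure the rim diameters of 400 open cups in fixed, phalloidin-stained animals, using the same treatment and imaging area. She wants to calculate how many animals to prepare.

Use the measured enrichment and prepare about twenty animals, with a few spares for mounting losses.

To derive this, let cups form at rate r within the imaged area and remain open for a mean time τ. Fixation captures an average of c = rτ cups per animal. A batch of n animals supplies nc cups, so a target of T requires n = T/c. Treatment raises c from five to about twenty, giving n = 400/20 = 20.

Such scaling fails when cup enrichment is used to predict dextran-filled vesicles. Their production is rp, where p is the fraction of cups that close, and it need not rise when rτ does. A vesicle survey would have to start from the control vesicle yield.

Here, however, the objects being measured are open cups, and the enrichment was counted at that same stage in the same kind of preparation. Whether it comes from more frequent initiation or longer persistence, each extra cup offers another rim to measure. The closure fraction never enters the calculation, so no dextran pilot is needed. She can fix and stain the animals as planned, spreading them across independent preparations as usual.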